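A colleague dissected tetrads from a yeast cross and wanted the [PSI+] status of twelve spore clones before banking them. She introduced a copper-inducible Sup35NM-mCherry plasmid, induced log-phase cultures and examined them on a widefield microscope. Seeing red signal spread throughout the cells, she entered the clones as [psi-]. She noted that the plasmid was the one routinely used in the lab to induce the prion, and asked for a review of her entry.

Foci appear when newly made, intact reporter joins Sup35 aggregates already in a cell. The camera, however, records every fluorescent molecule, whether or not it is still attached to Sup35NM. The mCherry fusion appears to be cleaved into soluble pieces that stay bright. Although that explanation is not proven, [PSI+] strains carrying it usually look just like her clones. Her entry should read "undetermined."

The plasmid's record of inducing the prion does not rescue the call. This fusion can induce [PSI+], form rings and increase suppression and toxicity while still failing to display existing aggregates.

The essential correction is to repeat the scoring with Sup35NM-GFP or, for red, Sup35NM-TagRFP-T. She should transform a known [PSI+] strain and a [psi-][pin-] strain with the same construct, then treat controls and clones together with 50 µM copper sulfate. Induction should last only until the positive control has obvious foci. Without those foci, no negative counts.

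Next she should compare the proportion of cells with foci in each clone against both controls, noting rings and rods separately as signs of fresh aggregation in [psi-][PIN+] cells. Before banking, she should verify status by testing for SDS-resistant Sup35 on semi-denaturing agarose. If the spores carry a suitable nonsense marker, she can instead look for loss of suppression after three passages on 4 mM guanidine hydrochloride.

The evidence covers only overexpressed Sup35NM tagged at the C terminus through two-residue linkers, so she may wish to examine her own plasmid. She should break both controls, expressing either the mCherry or the GFP fusion, with glass beads in non-denaturing buffer. She should then add SDS buffer at room temperature, because boiling kills fluorescence, run SDS-PAGE and scan the entire gel for fluorescence. Aggregates remain in the wells. Fainter wells and stronger fragment bands with mCherry than with GFP in the positive strain would point to cleavage.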